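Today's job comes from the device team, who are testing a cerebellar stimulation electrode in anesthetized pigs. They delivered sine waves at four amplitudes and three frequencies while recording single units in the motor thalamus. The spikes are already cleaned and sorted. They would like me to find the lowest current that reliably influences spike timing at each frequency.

I could overestimate that current if I rely on ordinary phase locking. A folded cerebellum can drive downstream spikes on both half-cycles, and opposing clusters average to nearly zero. For each unit, amplitude and frequency, I will therefore score the N phases θ as both |mean(exp(iθ))| and |mean(exp(2iθ))|, since doubling merges those clusters. The bigger number decides whether the unit responds, against a strict cutoff of 4.2/√N. Then I can find the lowest current with consistent responses. I cannot assume pigs behave like rats, so I will view every phase histogram too.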